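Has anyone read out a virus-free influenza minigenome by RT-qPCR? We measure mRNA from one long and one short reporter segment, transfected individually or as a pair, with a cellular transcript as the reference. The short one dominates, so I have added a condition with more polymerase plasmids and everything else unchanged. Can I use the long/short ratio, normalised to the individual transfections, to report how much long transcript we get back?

No, because that ratio can rise simply through a fall in the long reporter's individual transfection. Increasing polymerase without NP can reduce expression, particularly of long templates, while competition appears to ease. Examine all four abundances relative to your cellular reference. Report recovery only if long mRNA in the paired sample exceeds its level in the baseline paired sample. Also add a condition raising NP and polymerase proportionally, at equal total DNA, since that is likelier to work. This expectation comes from limited luciferase evidence, so confirm it for RNA with replicates.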